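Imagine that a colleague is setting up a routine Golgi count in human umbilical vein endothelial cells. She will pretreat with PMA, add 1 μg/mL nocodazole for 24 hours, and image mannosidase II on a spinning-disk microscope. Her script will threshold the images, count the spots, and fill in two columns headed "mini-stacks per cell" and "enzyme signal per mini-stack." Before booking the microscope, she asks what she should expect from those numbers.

A dispersed Golgi object in nocodazole-treated endothelial cells can contain either one mini-stack or two. Wherever pairs occur, her first column will run low and her second will run high by a factor of 1 + f, where f is the fraction of objects that are paired.

With her regimen, about half the objects can fall into a two-stack length class. How many are true pairs isn't established, since many may be large singles or lengthened by blur. Results also differ between labs, so she shouldn't simply divide by 1.5.

She should plot unbinned length against integrated intensity, gauging blur with beads. A second population with about double the length and signal calls for confirmation by super-resolution or electron microscopy. If pairs are confirmed, she can try assigning each object max(1, round(L/l)) stacks, where L is its length and l is her calibrated single-stack length, then dividing each cell's signal by the summed count. That estimate's accuracy is unproven.

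For now, she should rename the columns "objects per cell" and "signal per object."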